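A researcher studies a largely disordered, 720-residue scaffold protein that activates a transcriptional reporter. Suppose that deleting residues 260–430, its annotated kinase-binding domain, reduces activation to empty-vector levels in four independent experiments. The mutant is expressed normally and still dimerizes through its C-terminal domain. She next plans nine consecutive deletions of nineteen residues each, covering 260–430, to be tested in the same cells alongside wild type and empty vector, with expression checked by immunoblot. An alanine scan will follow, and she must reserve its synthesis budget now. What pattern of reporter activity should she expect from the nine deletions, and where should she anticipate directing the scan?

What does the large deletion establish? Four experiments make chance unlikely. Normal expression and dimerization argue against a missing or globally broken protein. But do they place the activity inside the missing stretch? Removing 171 residues also joins 259 to 431 and changes the surroundings of both flanks. An activating element next door could be disabled with its sequence intact. Dimerization through a separate domain would not reveal that.

So all nine small deletions may retain activity, and her series would never touch the element that matters. I cannot say how likely that is, but nothing so far excludes it.

How should she find it? I would continue the nineteen-residue deletions without gaps through both flanks, starting with perhaps four on each side and extending if needed. Alongside them, she should make tagged, nested truncations from both ends to find the smallest active fragment, including fragments that lack 260 to 430. Each can be scored as its signal above empty vector, divided by that of wild type in the same experiment.

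An internal hit would support the original assignment. A hit only in a flank, with a fragment containing that flank working alone, would move the activity there and weaken the case for the kinase.

She should reserve the budget without tying it to 260 to 430. The scan belongs wherever a required segment falls within the smallest active fragment, once a same-length scrambled replacement shows that its sequence matters beyond spacing.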